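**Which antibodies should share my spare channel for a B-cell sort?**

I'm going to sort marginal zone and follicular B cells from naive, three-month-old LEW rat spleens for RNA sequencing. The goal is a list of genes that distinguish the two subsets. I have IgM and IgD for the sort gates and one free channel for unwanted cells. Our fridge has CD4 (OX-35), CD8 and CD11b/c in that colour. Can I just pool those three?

**Best answer**

Leave out the CD4. It is on most marginal zone B cells in LEW spleen, and nearly half look as bright as CD4 T cells. A gate that excludes those T cells will throw away roughly half or more of your marginal zone population. The remainder will be the dimmer cells, so your gene list would describe a selected part of the subset, even if the post-sort purity looked excellent.

I'd try CD3 or TCR together with CD11b/c in that channel first.

Before sort day, stain unseparated splenocytes with CD4, CD45RA, HIS57 and TCR in separate colours, plus an isotype control. After excluding doublets, look at CD4 on the CD45RA-positive, HIS57-positive cells to see what the original pool would have cost you.

Then test the new dump by counting IgM-high, IgD-low cells with and without that gate, and do likewise for follicular cells. Divide the retained count by the starting count for each. When marginal zone cells are retained about as well as follicular cells, go ahead and sort.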